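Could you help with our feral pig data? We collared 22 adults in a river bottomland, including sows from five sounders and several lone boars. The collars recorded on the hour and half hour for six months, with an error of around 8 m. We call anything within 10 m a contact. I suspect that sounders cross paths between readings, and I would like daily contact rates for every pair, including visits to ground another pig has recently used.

Predicting positions between fixes should uncover those crossings, but do not simply replace your raw rates with the predicted ones. A fitted track need not pass through its fixes, and nothing in separate fits holds a sounder together. Two sows recorded 7 m apart could be placed 13 m apart and stay there for a whole window. Constant companions have so many contacts at stake that they can lose more than they gain.

1. Calculate each pair's raw daily rate from simultaneous fixes within 10 m.
2. Fit a continuous-time movement model to each pig and predict every minute on one grid. Measure how far predictions sit from the fixes. A few metres matters at your threshold.
3. Weight pairs of positions by w = f(distance) × g(lag), with f equal to one within 10 m and zero beyond. Use only zero lag for direct contact. For shared ground, use g = exp(−lag/T), where T is the mean persistence of the deposit you care about. Keep A following B separate from B following A.
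4. Collapse predictions to half-hour windows, counting at most one direct contact per window. Otherwise, having thirty times as many steps will inflate the totals.
5. Put raw and predicted daily rates side by side for every pair. Count pairs gained, lost, increased and decreased, within sounders and between them. This is the most important step, because a network can gain links while its strongest ones weaken.
6. Look at predicted separations whenever the fixes show contact. Where sounder-mates lose contacts, publish both rates. A joint movement model might help, but that remedy is untested here.
7. Rerun at 5 and 15 m and with alternative fits. Thin simulated tracks, including pigs moving together, to your schedule and count missed and false contacts.

Rely on the predictions chiefly for finding rare links and where they occur.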